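If you studied membrane traffic, you'd expect vesicles that work for the tethering complex HOPS to work for its cousin CORVET. But CORVET needs five to ten times more of one signalling lipid, among other things. Give it the usual helping and perfectly good protein looks dead. Thresholds differ, even between relatives.

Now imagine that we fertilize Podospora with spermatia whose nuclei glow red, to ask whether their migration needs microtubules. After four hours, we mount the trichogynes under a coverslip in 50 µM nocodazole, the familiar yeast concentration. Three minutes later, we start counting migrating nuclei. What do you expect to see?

Notice that we've served one organism another's helping. Nocodazole stands where the lipid stood, and the response we could miss is microtubule collapse. So the nuclei might carry on, and we'd announce that they don't need microtubules without ever having removed any bundles.

You couldn't deduce the size of the gap, and its cause is unknown. But Podospora bundles can survive 175 µM, and immediate collapse can take about 350. Not all labs agree, so look for yourself. Make a 33 mM stock, which keeps DMSO near 1.1% at the top dose. Mount tubulin-GFP trichogynes in roughly doubling concentrations from 30 to 350 µM, and count nuclei, against solvent controls, at the lowest dose that clears bundles in three minutes.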